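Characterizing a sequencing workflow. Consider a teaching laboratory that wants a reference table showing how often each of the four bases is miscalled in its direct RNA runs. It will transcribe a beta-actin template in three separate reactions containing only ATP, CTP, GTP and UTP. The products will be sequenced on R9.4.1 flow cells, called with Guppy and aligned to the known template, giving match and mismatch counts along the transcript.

The appropriate summary is the pooled substitution rate. Group positions by reference base, add up the mismatches in each group, and divide by that group's matches plus mismatches. Insertions and deletions fall outside this measure and should be reported separately if needed.

Pooling becomes hazardous when it is used to assign a modification to a base. Biotinylated cytidine, for example, resembles pseudouridine in raising errors predominantly at U. An investigator seeking the modified base should instead adjust each position for its rate in unmodified controls, sort the positions, and look for the base enriched at the high end relative to the low end. Evidence for that procedure comes from a single heavily modified synthetic template, and it can give wrong answers for 2′-O-methylation.

These reactions, however, contain only the four standard nucleotides, so there is no modification to misassign. U should be expected to have the highest rate, as it normally does in unmodified RNA under these conditions. The laboratory should calculate the four pooled rates for each preparation and enter their means and ranges in its table.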